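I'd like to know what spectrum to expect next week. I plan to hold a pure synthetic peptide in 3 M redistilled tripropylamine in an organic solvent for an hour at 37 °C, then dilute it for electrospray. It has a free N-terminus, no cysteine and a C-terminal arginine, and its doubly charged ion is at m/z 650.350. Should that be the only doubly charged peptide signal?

Your prediction rests on a warm incubation returning exactly what went into it. When molecules have another way to combine during preparation, one ingredient can emerge as several species. PCR offers a comparison, though by strand pairing: copy two splice variants together, and long and short strands form looped hybrids whose bands pass for additional transcripts.

In your tube, the available partner for the peptide's amino end comes with the base. Some of the parent signal can move into a heavier peak, which you might wrongly report as a synthesis impurity.

Tripropylamine carries traces of propionaldehyde, and distillation does not reliably remove them. The aldehyde forms a Schiff base at the N-terminus, adding 40.031 Da, just as trimethylamine gives 12 and triethylamine 26. So expect your parent ion and a companion near m/z 670.366, whose height I can't predict. On fragmentation, its b ions should be shifted and its y ions unchanged.

To suppress it, mix n-propylamine into the base at about 0.24 M, which is 8 mol%, and leave it for 20 minutes at room temperature before the peptide goes in. That sample should match peptide that has never met tripropylamine.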